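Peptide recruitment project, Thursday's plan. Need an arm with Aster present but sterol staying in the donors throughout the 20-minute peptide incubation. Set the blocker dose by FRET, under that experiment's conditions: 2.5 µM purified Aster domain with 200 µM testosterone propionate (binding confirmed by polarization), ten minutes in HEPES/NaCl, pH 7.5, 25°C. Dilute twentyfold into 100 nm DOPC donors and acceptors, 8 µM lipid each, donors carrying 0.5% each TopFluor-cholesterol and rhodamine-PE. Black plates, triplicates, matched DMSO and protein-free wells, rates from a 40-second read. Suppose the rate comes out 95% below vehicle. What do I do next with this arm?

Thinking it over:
Before I use that number, I need to be sure it describes what this arm requires, which is sterol still in the donors at minute twenty. Could the inhibition be optical? Testosterone propionate absorbs in the ultraviolet, well away from either dye, and I have matched DMSO and protein-free wells. With binding confirmed by polarization, I'm content that it is real.

Could I lose the block after dilution? I end up with 125 nM Aster and 10 µM steroid, still an eightyfold excess, and 16 µM total lipid is a small sink. But I loaded the pocket at 200 µM, and binding is reversible. A 40-second read may partly reflect that earlier occupancy, so the rate could creep up as the complex re-equilibrates. I can't assume that 95% holds.

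Even if it does hold, the arithmetic bothers me. Twenty minutes is 1,200 seconds, and 5% activity for that long equals 60 seconds of uninhibited transfer. That is longer than my entire vehicle read. The donors carry only 40 nM labelled sterol, so I have about three Aster molecules per sterol, and with equal acceptor lipid, net movement of just 20 nM reaches equilibrium. Very little turnover is needed. If vehicle wells get well towards their plateau in 40 seconds, my blocked arm will go further still during the peptide incubation. If they barely move, I might be fine, but a percentage alone can't tell me which.

I think substantial leakage is more likely than not, and it would make recruitment in this arm look independent of sterol transfer when transfer had actually happened. So I'll hold the arm back and first read the same blocked mixture for the full twenty minutes, alongside vehicle and protein-free wells. I'll express its endpoint as a fraction of the span between the protein-free signal and the vehicle plateau. It goes into the peptide experiment only if that fraction stays below a tenth, whatever the initial rate says.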